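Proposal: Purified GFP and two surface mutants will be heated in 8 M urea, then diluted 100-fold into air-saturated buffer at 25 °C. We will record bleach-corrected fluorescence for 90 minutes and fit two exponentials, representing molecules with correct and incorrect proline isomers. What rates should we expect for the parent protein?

Review: Readers may worry about leftover urea, but dilution leaves a harmless 80 mM.

My concern is that the equation's form is settled beforehand. Signal it doesn't provide for gets folded into whichever parameter can best imitate it. When pollutant uptake by plastic is fitted with one exponential through zero, for example, an ignored early burst inflates the rate constant.

Here the unprovided signal comes late. Without any deliberate reduction, GFP can show a third phase near 0.02 min⁻¹, typically 10–20% of recovery, probably from immature protein completing its chromophore. The folding rates should be near 1.5 and 0.15 min⁻¹, but expect your fit to put the second too low. Differences in maturation could then be reported as effects on folding.

Please record for about five maturation half-times, roughly three hours for the parent, and add a third exponential with a free rate. For each of the three proteins, also measure reoxidation after denaturing with 5 mM dithionite and diluting it away. Wherever a supported third phase matches that rate, report it separately and exclude it from the folding fractions.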